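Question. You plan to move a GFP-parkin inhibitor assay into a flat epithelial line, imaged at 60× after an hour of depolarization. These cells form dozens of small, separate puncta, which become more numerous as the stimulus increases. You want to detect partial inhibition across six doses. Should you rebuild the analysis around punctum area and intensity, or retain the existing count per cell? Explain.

Model answer. A score based on counting objects is entering a new system, so we must ask whether those objects merge. Unresolved groups register as individuals, as when light scattering reports a cluster of gene delivery particles as one oversized particle.

For this to hide inhibition, changes in recruitment must alter the contents of objects while leaving their number much the same. That happens in cells that collect parkin into one or two large puncta, where area and punctum-to-cytoplasm intensity are needed.

In this line, however, puncta remain distinct, and their number follows the strength of the response. Less recruitment should therefore mean fewer puncta. Retain the count, and compare mean puncta per cell across the six doses, with and without depolarization, on independent plates.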